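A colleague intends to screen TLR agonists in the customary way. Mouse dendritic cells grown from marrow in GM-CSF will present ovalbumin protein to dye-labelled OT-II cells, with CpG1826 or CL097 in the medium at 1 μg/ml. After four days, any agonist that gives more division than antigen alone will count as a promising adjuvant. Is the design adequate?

This screen would fail both compounds, including CpG, a working adjuvant in mice. Left in such cultures, each all but abolishes antigen-driven proliferation.

Divide every condition, including antigen alone, four ways: solvent, 40 μM L-NMMA to inhibit nitric oxide synthase, 10 μM indomethacin to inhibit cyclooxygenase, and the two combined. Record dye dilution, viable cell numbers, nitrite and prostaglandin E2 on day four. The inhibitors also increase the response to antigen alone, so make comparisons within an arm and present inhibited and uninhibited results together.

The combination recovers the most proliferation. Whether both pathways really need blocking, or the L-NMMA dose is merely too low, remains unsettled.

Recovery in a dish does not reliably rank adjuvants. For that, one workable test is to give mice OT-II cells, then 25 μg ovalbumin with 20 μg agonist in incomplete Freund's adjuvant and no inhibitors. Select the agonist that leaves more OT-II cells in the spleen on day eleven.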